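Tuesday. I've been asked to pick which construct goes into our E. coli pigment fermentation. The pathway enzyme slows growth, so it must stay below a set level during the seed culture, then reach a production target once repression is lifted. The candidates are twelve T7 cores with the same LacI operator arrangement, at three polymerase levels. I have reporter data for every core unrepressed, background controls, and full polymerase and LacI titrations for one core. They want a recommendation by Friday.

My choice hinges on the off state. An ordinary repression fit would send every candidate to background and favor the strongest, but real leak grows with drive x = T/K_A, polymerase level over the core's activation constant, however much repressor R is present. I'll fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx,

taking α, β and a free m from the polymerase titration, and K_R, n and δ = (floor − β)/x from the LacI curve. These are shared, so each core needs only its K_A. I'll reject anything exceeding the seed limit, then measure my favorite's floor, since transfer across polymerase levels is less well established.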